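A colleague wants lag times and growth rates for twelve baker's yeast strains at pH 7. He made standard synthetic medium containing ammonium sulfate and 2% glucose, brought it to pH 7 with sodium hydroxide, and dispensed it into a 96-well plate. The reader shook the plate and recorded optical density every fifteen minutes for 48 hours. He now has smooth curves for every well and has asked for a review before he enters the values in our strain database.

Most people would first add plenty of buffer, knowing that ammonium consumption can take such cultures below pH 4. His curves probably do reflect falling pH, but strong buffer would distort the very quantities he wants. At pH 7, even about 35 mM citrate-phosphate causes a long lag, while 100 mM Tris slows growth without holding the pH. Replacing all the ammonium with urea is also a poor fix, because it can slow growth markedly and sends pH upward.

He should repeat the plate with both nitrogen sources. Their opposing effects largely cancel, so very little buffer is needed.

1. For each liter, dissolve 2.5 g ammonium sulfate, 2.5 g urea, 20 g glucose, the drop-out supplement and 1.7 g yeast nitrogen base without amino acids or ammonium sulfate.
2. Add 16.5 mL of 1 M disodium hydrogen phosphate and 1.8 mL of 1 M citric acid, giving about 18 mM buffer in the final liter.
3. Adjust the complete medium to pH 7 with either stock and make up the volume.
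4. Filter-sterilize it, because autoclaving decomposes urea.
5. Run a pilot plate that includes ordinary unbuffered medium, and compare lag, growth rate and final density.
6. Measure the pH of supernatant pooled from spare wells at the start, midway and at the end.

He should expect normal growth and a decline of up to about half a unit over two days. If lag lengthens, he should reduce the buffer. If pH falls too far, he can start slightly higher or raise the urea share, although neither adjustment has been tested.

The pilot matters because the recipe has been checked in few strains, and its pH behavior is known from flasks. He should recheck with new stocks and record the measured pH range in the database. Tighter control would require testing another buffer or using active titration.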